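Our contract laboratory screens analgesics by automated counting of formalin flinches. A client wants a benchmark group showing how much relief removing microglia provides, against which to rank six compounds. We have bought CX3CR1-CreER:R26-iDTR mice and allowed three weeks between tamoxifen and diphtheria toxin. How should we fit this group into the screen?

The natural choice is to run it straight after toxin, but that could exaggerate your benchmark. Dorsal root ganglion macrophages also support pain, and they remain vulnerable after the three-week interval.

Instead, finish toxin dosing three days before the formalin run. Those macrophages repopulate by then, ahead of spinal microglia. As this schedule has little independent confirmation, accept the benchmark only after staining the same animals shows depleted spinal cord with normal ganglion and paw skin counts. Suppression confined to phase two is insufficient, because macrophage loss can mimic it.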